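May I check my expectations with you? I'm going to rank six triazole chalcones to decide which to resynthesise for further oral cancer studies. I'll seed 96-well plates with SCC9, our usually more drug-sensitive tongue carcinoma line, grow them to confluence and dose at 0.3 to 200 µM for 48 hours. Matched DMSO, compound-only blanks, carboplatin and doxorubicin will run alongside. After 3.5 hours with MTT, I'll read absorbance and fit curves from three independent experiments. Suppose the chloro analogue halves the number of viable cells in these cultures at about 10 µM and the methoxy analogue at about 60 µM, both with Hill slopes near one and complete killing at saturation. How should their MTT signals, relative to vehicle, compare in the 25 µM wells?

With a Hill slope of one and complete killing, the surviving fraction is IC50/(IC50 + dose). At 25 µM, that gives 10/35 for the chloro analogue and 60/85 for the methoxy analogue.

MTT responds to cellular reducing activity, so the question is whether signal follows those cell numbers. If the compounds did nothing to the cells, the wells should read like vehicle unless the compounds themselves added colour or reduced the dye. These chalcones should absorb little at the formazan wavelength, neither substituent makes them a reductant, and your compound-only blanks cover this. Altered metabolism in survivors, or some flattening of the response in confluent wells, could shift the percentages. However, erasing the gap would take roughly 2.5 times more signal per surviving cell with the chloro analogue, and nothing here suggests a difference that large.

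SCC9's sensitivity could make both compounds look more potent than they would in other oral cancer lines. That matters when you generalise, but your assumed potencies already describe these cultures, so it cannot change this comparison. A second line can wait until you have your shortlist.

You should therefore expect about 29% of the vehicle signal with the chloro analogue and about 71% with the methoxy analogue, after blank correction. The chloro wells will be clearly paler, giving about 40% of the methoxy signal. That 2.5-fold difference at one dose is just what a sixfold potency difference predicts, and it favours the chloro analogue for resynthesis.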